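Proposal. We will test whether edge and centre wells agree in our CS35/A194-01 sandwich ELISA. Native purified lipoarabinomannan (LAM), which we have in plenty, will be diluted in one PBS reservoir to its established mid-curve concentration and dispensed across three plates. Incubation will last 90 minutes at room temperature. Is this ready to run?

Review. This assay reads antigen through sites that can be chemically obscured, which makes a target seem scarcer than it is. Fixed malaria parasites can escape an antibody altogether, probably because its site is altered.

LAM's arabinan termini are probably masked in part by succinate esters. Mild alkaline deacylation lowers its saturating concentration in this sandwich about 8- to 10-fold, although losing anchor lipids harms direct coating.

To distort your comparison, however, masking would have to differ between the wells or leave too little signal. Every well draws on one reservoir at mid-curve, so neither applies. Go ahead with native LAM, and compare edge and centre means within each plate.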